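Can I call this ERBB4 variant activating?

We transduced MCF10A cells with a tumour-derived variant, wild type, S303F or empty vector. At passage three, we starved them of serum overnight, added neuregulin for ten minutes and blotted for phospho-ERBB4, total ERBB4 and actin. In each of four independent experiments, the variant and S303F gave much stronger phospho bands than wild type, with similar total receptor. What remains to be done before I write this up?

Most people would first divide phospho-ERBB4 by total ERBB4 and compare the result with wild type, and that is the right analysis here.

Your protocol causes trouble when a variant matches wild type. Overnight starvation and a brief pulse can hide real activation, so a match needs retesting after prolonged deprivation, which in MCF10A means eight days without EGF in serum-containing medium. Your variant, however, exceeds wild type every time. There is no negative to explain, and you can use the blots you have.

1. Quantify exposures within the detector's linear range, subtracting local background from each band.
2. Check actin for even loading, and use the vector lanes to confirm that the signal depends on the introduced receptor.
3. Calculate phospho-ERBB4 divided by total ERBB4 for each receptor-expressing sample.
4. Divide that ratio by the wild-type ratio from the same blot and treatment.
5. Confirm that S303F separates from wild type numerically, as it does by eye.
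6. Plot all four experiments individually, and show total receptor alongside them so that readers can see that expression was comparable.

There is no established fold-change cutoff, so base the call on the consistency of the increase across independent experiments. If the numbers agree with the bands, write "activating: phosphorylation reproducibly exceeds wild type after acute neuregulin stimulation". Keep the condition in that sentence, because stimulated samples alone do not show ligand independence.

Increased growth would strengthen the paper. To test it, seed 2,000 cells per well in 96-well plates and switch the next day to EGF-free medium containing serum, with and without neuregulin. Divide viability eight days later by viability on the day of the switch, then normalise to wild type in the same medium. Your phosphorylation result can be written up in the meantime.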